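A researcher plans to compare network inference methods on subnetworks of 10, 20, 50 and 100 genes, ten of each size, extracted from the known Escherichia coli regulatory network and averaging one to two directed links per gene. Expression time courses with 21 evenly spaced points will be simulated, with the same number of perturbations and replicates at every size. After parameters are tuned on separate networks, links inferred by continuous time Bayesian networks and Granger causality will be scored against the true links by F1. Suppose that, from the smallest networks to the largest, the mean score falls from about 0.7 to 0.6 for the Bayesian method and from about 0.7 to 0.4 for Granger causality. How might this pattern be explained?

The obvious reading is that the Bayesian method scales better. Candidate regulators multiply while the time points stay fixed, so Granger regressions become poorly constrained and admit more false links, whereas a Bayesian search favouring few regulators per gene suits sparse networks.

Could chance matches account for these scores? True links make up roughly 10–20% of possible links at 10 genes and 1–2% at 100. Even guessing every link would give an F1 of only about 0.2–0.35 and 0.02–0.04, respectively, and both methods share that baseline.

All the scores are well above chance, so the reading holds: both methods recover real structure, and the Bayesian method copes better as networks grow.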